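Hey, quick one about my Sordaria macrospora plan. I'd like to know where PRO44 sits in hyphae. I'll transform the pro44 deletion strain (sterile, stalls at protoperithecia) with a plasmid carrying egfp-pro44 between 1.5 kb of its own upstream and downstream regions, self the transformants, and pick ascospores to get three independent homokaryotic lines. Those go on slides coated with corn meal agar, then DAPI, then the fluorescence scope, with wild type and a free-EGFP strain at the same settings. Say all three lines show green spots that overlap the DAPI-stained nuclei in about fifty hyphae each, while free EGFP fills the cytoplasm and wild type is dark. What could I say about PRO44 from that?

You could say that PRO44 localises to the nucleus in vegetative hyphae under those growth conditions.

The overlap with DAPI identifies the spots as nuclei, the dark wild type rules out autofluorescence and DAPI bleed-through, and the free-EGFP strain shows that the tag alone doesn't produce that pattern. Agreement among three independent lines makes an integration-site effect very unlikely, and about fifty hyphae each is plenty for a qualitative localisation.

The usual question with a fusion is whether the tag disrupts the protein and sends it somewhere misleading, but your strain construction tests that. The deletion strain can't get past protoperithecia, so recovering ascospores from selfed transformants means that EGFP-PRO44 works well enough to restore fertility. With its own flanking regions driving expression and no untagged copy present, it is a good reporter of the native protein.

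I'd show the green, DAPI and merged images beside both controls and write, "Functional EGFP-PRO44, expressed from its native promoter, localises to hyphal nuclei, consistent with a role in transcriptional regulation."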